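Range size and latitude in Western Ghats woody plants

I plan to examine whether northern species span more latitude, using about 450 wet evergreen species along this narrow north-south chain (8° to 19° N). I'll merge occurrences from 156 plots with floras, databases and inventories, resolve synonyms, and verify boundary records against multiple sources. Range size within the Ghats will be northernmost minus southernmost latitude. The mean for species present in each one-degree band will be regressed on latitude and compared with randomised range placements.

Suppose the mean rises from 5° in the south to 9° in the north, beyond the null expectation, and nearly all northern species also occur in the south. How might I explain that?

I'll start with how much room there is. The chain spans 11°, so a species present near 19° N with a 9° range reaches about 10° N. The northern mean is therefore near its ceiling, which fits the overlap with the south. As a rough illustration, if 100 of 350 southern species are widespread ones averaging 9°, the other 250 must average 3.4° to give a mean of 5°. What runs out northwards is narrow-ranged species.

Could geometry do this? The same widespread species are counted in many bands, so the ordinary regression overstates its precision. But random placement within a bounded chain treats the two ends alike, and the randomisation contains the same repeated counting. A 4° asymmetry beyond that null survives this concern.

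Could northern endemics have been missed? To pull a mean of 9° down to 5° with species spanning about 1°, I would need as many overlooked species as recorded northern ones. That seems implausible for woody plants compiled from plots, floras and inventories.

I would explain the result as a nested flora, in which the north holds a widespread subset of the southern pool and has few restricted species of its own. The likeliest cause is climatic filtering. The dry season lengthens from roughly three or four months in the south to seven or eight in the north, so species that withstand it can span the chain, while the wetter, historically more stable south retains narrow endemics. Incomplete spread from southern refuges could contribute, since covering roughly 1,000 km in 10,000 years requires about 100 m a year, which is demanding for poorly dispersed trees. This is a Rapoport-type pattern within the Ghats, produced by species dropping out northwards. To weigh the two causes, I would ask whether northern limits track drought tolerance or dispersal traits more closely.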